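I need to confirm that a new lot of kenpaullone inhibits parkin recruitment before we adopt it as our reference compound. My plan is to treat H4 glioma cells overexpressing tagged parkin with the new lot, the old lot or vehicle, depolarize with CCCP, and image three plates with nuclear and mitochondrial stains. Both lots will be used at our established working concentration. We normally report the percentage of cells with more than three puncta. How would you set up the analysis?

Your normal score suits this job. Counting becomes a concern where parkin collects into just one or two large puncta, as it can in overexpressing SH-SY5Y cells. There, the average count can overlook partial inhibition that shows up in punctum brightness and area. You are using H4 cells, in which the percentage of cells with more than three puncta detects this very inhibitor.

1. Put four conditions on every plate: vehicle without CCCP, vehicle with CCCP, the old lot with CCCP and the new lot with CCCP. Give each several wells, and match the solvent concentration throughout.

2. Keep treatment times, fixation and exposure settings identical, and image the same number of preset fields in each well.

3. Use the nuclei to locate cells and outline their cytoplasm. Exclude dead cells, cells cut by the image border and cells without detectable tagged parkin, applying the same rules everywhere.

4. Detect puncta with your existing settings. Look over a few control overlays to confirm that the detected objects are real and lie on mitochondria, and then lock the settings.

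5. For each well, divide the number of cells with four or more puncta by the number of cells scored, and multiply by 100. Cells with no puncta belong in the denominator.

6. Confirm on each plate that CCCP raises the percentage and that the old lot lowers it. Troubleshoot and repeat any plate on which either control fails.

7. Average the replicate wells, and subtract each lot's percentage from the CCCP-only percentage on the same plate. Report these reductions with their spread across the three plates.

Keep your count-based score, and accept the new lot if it consistently lowers the percentage and matches the old lot within your usual tolerance.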